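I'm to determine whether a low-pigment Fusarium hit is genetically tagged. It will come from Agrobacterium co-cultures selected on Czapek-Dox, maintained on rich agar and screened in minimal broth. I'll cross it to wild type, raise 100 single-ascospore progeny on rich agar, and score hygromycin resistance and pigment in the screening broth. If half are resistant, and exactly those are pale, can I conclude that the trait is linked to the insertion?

Selection in mixed company catches my eye, because a need goes unseen while the environment satisfies it. Neighbouring hyphae and bacteria might carry an auxotroph through, and it would then look pale from starvation. My hit could well be one.

That would mislead me if I were claiming a specific role in pigment synthesis. But I'm asking only whether the lesion travels with the marker. A nutritional lesion segregates like any other, and rich agar lets its carriers survive to be counted. If it were unlinked, about half the pale progeny would be drug-sensitive, whatever made them pale.

So complete cosegregation would establish close linkage either way. I'll run the cross as planned and, given that result, report the trait as linked to the insertion.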